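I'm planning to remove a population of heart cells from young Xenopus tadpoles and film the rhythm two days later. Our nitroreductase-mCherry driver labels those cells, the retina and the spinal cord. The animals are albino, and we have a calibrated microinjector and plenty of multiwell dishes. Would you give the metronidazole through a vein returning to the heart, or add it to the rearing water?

Your two options differ in how they distribute a drug among several tissues that can all respond. Prolonged, general exposure gives each of them time to accumulate it. A brief delivery into the inflow of one organ may give that organ a strong pulse and leave the others only the diluted remainder.

With drug in the water, you risk losing neural cells along with cardiac ones, and could blame the wrong loss for an altered rhythm. The vein puts the heart first in line. Dividing the injected amount by tadpole volume may make that option look hopeless, but it can understate what the heart receives. Likewise, being able to enter the cord doesn't mean that enough will arrive to kill.

I would pilot the injection. In young zebrafish, caudal vein delivery can ablate cardiac cells while retinal cells with the same transgene show no detectable depletion, probably because of that initial pulse. The evidence is limited to one driver, so treat it as a possibility in tadpoles. Compare a few doses, given once or daily, with matched vehicle injections. Measure background-subtracted mCherry in heart, retina and cord, looking for the lowest exposure at which only the heart declines. If you find one, use it, and check the rhythm phenotype with a separately controlled laser ablation.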